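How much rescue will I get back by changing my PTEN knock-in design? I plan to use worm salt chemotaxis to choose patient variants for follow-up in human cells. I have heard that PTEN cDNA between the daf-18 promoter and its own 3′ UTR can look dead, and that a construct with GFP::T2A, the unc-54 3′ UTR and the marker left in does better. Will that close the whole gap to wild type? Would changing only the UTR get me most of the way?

Expect the complete construct to restore behavior at least partway, but do not count on wild-type scores. For choosing variants, you need a reference that stands clearly apart from the null. The conventional construct can fail to provide that even with a perfect insert and full-length mRNA, so harmless and damaging variants would look alike.

I can't assign a share of the improvement to the UTR, because the designs differ in several ways at once. The native UTR might give too little protein. GFP::T2A or the cassette might help expression, or the loxP scar left after excision might hurt it. Your best bet is to take the whole package.

1. Assemble the locus as daf-18 promoter, GFP::T2A, in-frame PTEN with a stop codon, and unc-54 3′ UTR. Follow that with the loxP-flanked cassette for neomycin resistance and pharyngeal GFP.

2. Cut just past the start codon, and repair using arms of about 500 bp that flank the worm reading frame. Verify the insert and skip cassette removal.

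3. Use the same guide and arms to make a null whose template omits PTEN.

4. Let a gradient form overnight from a 50 mM NaCl plug. Run wild type, null and reference on the same day, giving 100–200 adults per plate 40 minutes. Score each plate as (A−B)/(A+B), where A is the salt-zone count and B is the control-zone count. Each plate is one replicate.

5. When the reference clearly rescues, make your variants in exactly that construct. Add a known inactive variant, which should score like the null, to confirm that rescue requires PTEN activity.

A fully functional variant may still fall short of wild-type worms, just as the reference may. Choose variants for your cell work by how far they fall below the humanized reference.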